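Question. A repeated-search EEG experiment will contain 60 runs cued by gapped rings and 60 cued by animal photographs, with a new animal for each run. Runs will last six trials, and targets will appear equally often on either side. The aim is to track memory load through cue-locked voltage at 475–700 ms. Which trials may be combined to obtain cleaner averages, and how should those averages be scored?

Model answer. One window is being asked to serve two classes of stimulus. Averaging improves a measurement only if the trials contain the same component, and equal latency is no guarantee of that. Waves of opposite sign can both diminish while their average stays level.

Here the rings should give a late positive component (LPC), whose voltage falls with repetition. Photographs tend to give a frontocentral negative slow wave, whose voltage rises as it diminishes. Why they differ is unresolved. Combined, they could suggest that repetition does nothing. Separated but both labelled LPC, they would suggest that animals become harder to remember.

Combine left and right targets, but never the two cue types. Within each type, first collapse over repetitions and establish polarity and distribution from Fz, Cz, Pz and a scalp map, using averaged mastoids. Then separate the repetitions, keeping the first and second distinct and merging later ones if necessary. Score the rings conventionally. If the animals show the frontocentral negativity, use signed mean voltage at Cz, and treat a positive later-minus-first difference as shrinkage. Give the preceding N2 (200–250 ms) and N400 (350–450 ms) separate scores, because both also tend to be most negative on first presentation.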